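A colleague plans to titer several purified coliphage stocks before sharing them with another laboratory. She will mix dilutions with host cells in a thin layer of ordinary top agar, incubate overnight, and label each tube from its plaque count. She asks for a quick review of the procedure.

A plaque is counted only when phages spread far enough to clear a visible patch, and concentrated gels slow that spread. T5-like phages in thick layers give severalfold lower titers in 0.5-0.75% agar than in 0.3%. Dilute agarose also trails dilute agar in count and width. Her stocks may behave similarly, so she should plate each series in triplicate in her usual overlay, 0.3% agar, 0.2% agar and 0.3% agarose. If hers matches the best count and is readable, she can keep it. If not, she should switch, preferring 0.3% agar unless another wins.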